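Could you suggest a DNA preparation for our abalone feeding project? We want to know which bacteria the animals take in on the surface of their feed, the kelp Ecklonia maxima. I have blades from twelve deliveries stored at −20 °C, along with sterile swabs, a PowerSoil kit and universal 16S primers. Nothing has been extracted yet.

Wash the bacteria off, because swabs rupture kelp cells and your primers amplify the released chloroplast DNA. Shake 1.5–5 g of thawed blade in sterile phosphate-buffered saline with 1% BFR Peroxyvir, a detergent–enzyme cleaner (two hours, 25 °C, 180 rpm). Remove debris at 300 × g for 15 minutes, then pellet the supernatant at 10,000 × g for 10 minutes at 4 °C. PowerSoil's bead-beating can add chloroplast carryover, so pilot QIAamp Fast DNA Stool on triplicates. Accept low yields if they amplify undiluted, since inhibitor removal matters more with kelp.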